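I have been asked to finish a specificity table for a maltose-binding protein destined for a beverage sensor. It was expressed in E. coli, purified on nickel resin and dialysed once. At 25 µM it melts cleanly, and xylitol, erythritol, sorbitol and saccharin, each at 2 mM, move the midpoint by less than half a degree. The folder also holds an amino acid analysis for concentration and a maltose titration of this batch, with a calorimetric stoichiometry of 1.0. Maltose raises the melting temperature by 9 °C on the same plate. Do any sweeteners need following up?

Before I enter four negatives, I should ask whether this sample was able to respond. Solute binding proteins sometimes come through purification still holding a host metabolite, and then even the true ligand at millimolar concentration may leave the melt unchanged. Where that is possible, I would dialyse against about four changes of buffer and run the plate again before believing it.

Here the titration settles the matter. I expect one maltose per protein, the concentration was measured properly, and the fit gives 1.0. Essentially every site in this batch is available. The maltose wells also show that the assay reports binding under these conditions. Further dialysis has nothing to fix.

So I will read the plate in the ordinary way. I will subtract the mean buffer-only midpoint from each compound's midpoint, check that replicates agree, and use about 2 °C as the threshold for follow-up. None of the sweeteners comes close. Each goes into the table as "no stabilisation detected at 2 mM", with maltose listed as the positive control.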